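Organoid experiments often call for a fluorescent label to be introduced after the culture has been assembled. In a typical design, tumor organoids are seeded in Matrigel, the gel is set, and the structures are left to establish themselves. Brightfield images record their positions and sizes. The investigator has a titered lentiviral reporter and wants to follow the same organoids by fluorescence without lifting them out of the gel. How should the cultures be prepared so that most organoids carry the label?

Most people would first pipette the vector onto ordinary Matrigel cultures. This labels almost nothing, because set Matrigel keeps the vector from the cells. Embedding instead in equal parts Matrigel and 0.5 wt% alginate microgels largely removes the barrier, and you can plan on roughly eight or nine organoids in ten turning positive.

Matrigel still fills the gaps, and conventional alginate has a tight mesh, but predicting delivery from those facts underestimates yield more than tenfold. The benefit appears to come from better vector access. Large pores and weak protein binding in dilute alginate are unproven explanations.

1. Prepare 0.5 wt% alginate with 0.1 wt% calcium carbonate. Add acetic acid dropwise at 1:500 and stir overnight at 1,000 rpm.
2. Blend for one minute, strain through 100 µm, and pellet at 20,000g for 20 minutes.
3. Neutralize and equilibrate through two overnight medium exchanges, then pellet again.
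4. Combine the packed slurry 1:1 with Matrigel at 4 °C. Seed at a uniform, shallow depth, since deep organoids grow poorly, and set at 37 °C for 5–10 minutes.
5. Add vector to the overlying medium. Choose dose and exposure time in a pilot with pure Matrigel, suspension-transduced and vector-free controls.
6. After a few days, score positive organoids and the fraction of labeled cells within each, across depths. If only suspension labeling works, check dose, depth and microgel preparation.
7. Divide the labeled organoids needed by the product of imageable organoids per well and your pilot's positive fraction to obtain the number of wells.

Resist adding more alginate. Microgels at 1 wt% stiffen the matrix, a 2:1 slurry ratio slows stress relaxation, and either can alter organoid shape.

The evidence is limited to breast cancer organoids and one reporter, so pilot other combinations. A positive organoid may contain unlabeled cells. For uniform labeling, transduce in suspension and select before embedding.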